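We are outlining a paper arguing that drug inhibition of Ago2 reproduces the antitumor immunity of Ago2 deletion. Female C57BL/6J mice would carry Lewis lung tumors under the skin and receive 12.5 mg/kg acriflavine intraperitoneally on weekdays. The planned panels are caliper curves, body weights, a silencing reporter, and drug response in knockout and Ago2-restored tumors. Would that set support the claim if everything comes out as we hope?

It would not, because every panel can succeed while the claim is false. On this regimen, acriflavine blocks silencing, spares weight, passes knockout and rescue controls, and approximately halves Lewis lung growth. Even so, it thins out the leukocytes that deletion increases, and only deletion needs adaptive immunity to work. Other groups' results are mixed, so let two added panels establish what holds in your mice.

The first should show CD45+ cells per milligram for vehicle, acriflavine and knockout tumors. Take all groups on the same two dates, about five days into treatment and about 17 days from implantation, so that timing cannot explain a difference.

The second should show growth in immunocompetent and Rag2-deficient hosts. Each host needs a drug and vehicle pair, plus a knockout and wild-type pair. A benefit that survives in Rag2-deficient animals does not require T or B cells.

Keep your claim if drug and deletion agree in both panels. If either disagrees, report acriflavine's growth effect separately and build the immune argument on the knockout.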